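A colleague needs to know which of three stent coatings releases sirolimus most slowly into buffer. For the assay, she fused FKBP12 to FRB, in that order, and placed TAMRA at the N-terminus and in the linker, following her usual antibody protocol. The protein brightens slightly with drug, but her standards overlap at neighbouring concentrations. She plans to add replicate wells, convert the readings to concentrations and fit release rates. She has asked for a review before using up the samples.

The sensor should be rebuilt before the samples are used. Release rates depend on resolving concentrations, and extra replicates only slowly compensate for a shallow calibration curve.

Her layout has two likely weaknesses. Brightening comes from relieving tryptophan quenching, which needs close contact, yet the N-terminal dye adjoins FKBP12, with one tryptophan, instead of FRB, with four. Also, the two dyes may quench each other with or without drug. Quenching that survives binding adds no signal, however well double labelling serves her antibodies.

She should proceed as follows.

1. Put FRB first, checking tryptophan accessibility in the structure, and keep just one amber codon in a short N-terminal tag.
2. Leave about eight flexible residues before FRB and about fifteen before FKBP12. Purify through a C-terminal tag to exclude truncated chains.
3. Label with ATTO520 first, comparing other dyes and the reverse order if resources allow.
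4. Read 0.5 nM sensor in PBS with 0.05% Tween 20 and 1% BSA at 25 °C, without drug (F0) and after two minutes with 1 µM drug (Fsat). Include a solvent control.
5. Read the same sensor concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Fden/F0 estimates the ceiling on brightening, and (Fsat − F0)/(Fden − F0) gives the fraction released.
6. If the ceiling is near one, change the dye or its position. If it is high with little release, work on release without adding quenchers.
7. Titrate drug and fit a four-parameter logistic curve. Dilute samples into its steep region, read off concentrations, and calculate cumulative release over time.

She should plan for roughly 1.5-fold brightening at best, well below the ceiling. The design evidence is narrow and the mechanisms are inferred, so she should check the new sensor with spiked buffer from a drug-free coating before ranking anything.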